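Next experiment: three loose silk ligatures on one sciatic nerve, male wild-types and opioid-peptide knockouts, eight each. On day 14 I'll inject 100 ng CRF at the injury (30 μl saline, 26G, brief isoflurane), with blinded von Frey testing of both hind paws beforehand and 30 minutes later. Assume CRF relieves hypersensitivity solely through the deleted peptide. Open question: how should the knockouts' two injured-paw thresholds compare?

With the peptide deleted, your assumption leaves CRF no route to relieve hypersensitivity, so a change between the two readings would have to come from the procedure.

Residual isoflurane could raise the second threshold, but it would have to last half an hour, and mice recover from a brief exposure within minutes. The uninjured paw would also reveal lingering sedation. The needle and 30 μl of fluid could irritate the nerve and lower the threshold, but an injection beside it should add little to two weeks of constriction. Finally, knockouts might start near the bottom of your filament range. That could conceal slight worsening, but substantial relief would still register as a rise.

I would therefore expect the knockouts' injured-paw threshold to be about the same before and 30 minutes after CRF, with both values well below those of the uninjured paw. The wild-types' injured-paw threshold should rise, confirming that the dose and delivery worked, while the uninjured paws should change little in either genotype.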